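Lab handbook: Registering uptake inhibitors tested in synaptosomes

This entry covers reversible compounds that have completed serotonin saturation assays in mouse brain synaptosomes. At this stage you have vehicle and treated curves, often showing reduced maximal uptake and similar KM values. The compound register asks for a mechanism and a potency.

1. Leave the mechanism provisional, because scatter in treated samples can mask a falling KM.
2. Collect parallel dose-response curves at 0.05, 1 and 5 times KM. Raising serotonin populates inward-facing transporters, exposing any gain in potency from binding them.
3. Keep uptake linear and preincubations identical, so timing cannot distort the comparison.
4. Compute IC50(low)/IC50(high) with confidence limits. Pure noncompetitive inhibition predicts 1, whereas a hidden uncompetitive contribution can give around 3.
5. Register each IC50 with its serotonin concentration, since the low-substrate value alone may understate potency.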